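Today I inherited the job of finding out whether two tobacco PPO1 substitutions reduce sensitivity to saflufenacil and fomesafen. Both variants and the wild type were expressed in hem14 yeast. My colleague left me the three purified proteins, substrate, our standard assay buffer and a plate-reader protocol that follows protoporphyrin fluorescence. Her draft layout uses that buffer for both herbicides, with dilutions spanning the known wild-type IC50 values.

Do I need much higher doses or a separate pH for each compound? That matters when the readout is yeast growth, where inhibitors must reach PPO inside living cells and can require hundreds of times the IC50. These proteins are purified, so no cell stands in the way, and her layout is appropriate. I'll keep the standard buffer, hold DMSO constant, measure initial rates and normalize them to solvent-only wells. Then I'll fit the curves and divide each variant's IC50 by the wild-type value for each herbicide.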